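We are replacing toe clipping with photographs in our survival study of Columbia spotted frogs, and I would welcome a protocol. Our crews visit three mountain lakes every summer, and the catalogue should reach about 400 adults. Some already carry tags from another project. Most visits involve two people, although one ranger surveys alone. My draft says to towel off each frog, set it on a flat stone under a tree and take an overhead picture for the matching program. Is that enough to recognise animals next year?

I would photograph them underwater, held in one pose. Towelling and tree shade leave the little shadows made by warts and muscles, and the program may match those instead of spots. Immersion takes away most of the shadowing and sheen. Holding the legs back uncovers markings that a seated frog hides and makes them comparable between visits.

Carry two tubs. Rinse the animal in the first. The second should be unpatterned and contain enough clean, amphibian-safe water to cover it, replaced whenever it collects grit or bubbles.

The handler takes the frog by both ankles, lowers it briefly into the water with its back up, and gently draws the legs behind it. They must stay untwisted and a little flexed, with no fingers over the shin markings. The photographer blocks the sun with an umbrella, waits for a flat surface and shoots the whole animal square on, without flash.

At the computer, pick the clearest shot. Keep a few exposure curves for light through dark skin, as tone changes over time, and use whichever brings out the spots. Turn all images the same way and select the full body and limbs, out to the fingertips.

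Your ranger should photograph frogs loose in the water, and someone should review at least ten candidates for each, because varying posture pushes true matches down the list.

This approach is not established for your species, outdoors or between years, so test it with the tagged frogs. Query their recapture pictures against a realistically large catalogue holding one true match apiece. For k of 1, 10 and 20, divide the number of true matches ranked worse than k by the pairs queried. These false rejection rates set your review depth. Examine failures for features on shadows or background, and slip in unmatched queries to see whether reviewers accept wrong animals.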